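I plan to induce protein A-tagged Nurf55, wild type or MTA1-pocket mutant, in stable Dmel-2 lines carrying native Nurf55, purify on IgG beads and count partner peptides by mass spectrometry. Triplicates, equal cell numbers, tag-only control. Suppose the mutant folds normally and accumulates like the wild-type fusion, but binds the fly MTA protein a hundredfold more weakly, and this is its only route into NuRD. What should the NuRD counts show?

Let's draw a limited number of MTA sites, with tagged and native Nurf55 competing for them. If the two are equally abundant and the sites are filled, the wild-type fusion takes roughly half, while the mutant takes about 1%. Native Nurf55 keeps NuRD assembled, but we only recover complexes that carry a tag.

Could expression level mislead us? The fusions accumulate equally, so abundance won't create a difference between them. Overexpression could mask one, but at a tenfold excess over native protein we'd still expect roughly 90% occupancy for wild type against 9% for mutant. We'd need around a hundredfold excess for the mutant to reach half the sites, which is unlikely, and washing would still favour its loss. Very low expression would show up as poor wild-type recovery. Excess bait may add sticky background, but it shouldn't recreate NuRD when MTA is the only way in.

So we should see plenty of NuRD peptides with wild type and a sharp, coordinated drop with the mutant in MTA-like, Mi-2, MBD-like and Simjang, to low or tag-only levels, with similar bait counts. Rpd3 should fall too, though other complexes may preserve some. We shouldn't expect an exact hundredfold ratio, because peptide counts saturate and bottom out at zero.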